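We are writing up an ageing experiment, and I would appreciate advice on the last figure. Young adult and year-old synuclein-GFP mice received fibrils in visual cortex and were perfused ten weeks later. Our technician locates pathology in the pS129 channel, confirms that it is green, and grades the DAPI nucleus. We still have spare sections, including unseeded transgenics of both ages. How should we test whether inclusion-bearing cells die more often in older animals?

Reimage before testing, choosing fields without looking at pS129. Your present search misses the minority of inclusions that lack it, and these are often in pyknotic cells. Death could be underestimated by different amounts at each age.

Have your technician identify bright, compact or flame-shaped GFP, using cutoffs that reject normal somatic and synaptic fluorescence in age-matched unseeded mice. After assigning nuclei through the z-stack, score condensation and pS129 in separate passes. Your value per mouse is the pyknotic share of all GFP-defined hosts. Show it by pS129 status too, because the size of this bias is not well established.

Include GFAP, NeuN or Iba1 on neighbouring sections, and keep an unclassified category. At ten weeks most hosts may be astrocytes, which tolerate inclusions far longer than neurons. A different cell mixture could mimic an age effect, so compare within types, treating mice as replicates.

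Older brains accumulate autofluorescent lipofuscin, making anti-GFP confirmation in another channel, with a no-primary control, especially useful. Add ubiquitin to support aggregation and TUNEL to support death.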